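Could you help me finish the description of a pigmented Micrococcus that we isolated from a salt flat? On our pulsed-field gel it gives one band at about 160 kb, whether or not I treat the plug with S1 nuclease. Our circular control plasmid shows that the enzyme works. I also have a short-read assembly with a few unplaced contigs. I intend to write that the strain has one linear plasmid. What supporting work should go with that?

Matching lanes can arise in several ways. A linear plasmid migrates with or without S1, and some circles also band untreated. In either case, another circle of similar size can remain in the well until S1 opens it and sends it to the same position. Your enzyme control excludes none of these possibilities.

Start by examining every unplaced contig, particularly those with replication genes. Test possible circles by outward PCR and sequence the junctions.

The most important experiment is a Southern blot of both lanes with the wells left attached. Use a unique probe for each candidate replicon, checked for cross-hybridization. A retained circle lights up the well without S1 and the band with it, whereas a migrating plasmid lights up both bands.

Next, digest with an enzyme that cuts each candidate once, well away from its supposed ends. Expect one full-length product from a circle and two shorter products from a linear molecule, although a probe may reveal only one.

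Until the assembly and gels agree, write "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded."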